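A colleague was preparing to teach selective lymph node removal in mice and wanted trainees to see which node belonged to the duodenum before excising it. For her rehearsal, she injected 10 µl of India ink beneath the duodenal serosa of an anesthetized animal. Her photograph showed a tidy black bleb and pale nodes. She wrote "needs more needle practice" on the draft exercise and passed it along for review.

A node turns black only when pigment leaves the bleb, enters a lymphatic and is carried there. Pale nodes can therefore follow a flawless injection. In the mouse gut subserosa, India ink and graphite characteristically form deposits without visible drainage, and her tidy bleb suggests that the needle was well placed.

She should change the marker to black Chinese calligraphy ink, such as AMI. Despite its similar appearance, it reaches the node within seconds while keeping the injection site compact. Switching to 2% Evans blue or Chicago blue would spread color too broadly and could lead trainees to remove the wrong node.

Support for this choice is qualitative and limited to one brand of each ink. Before class, she should check hers as supplied in the ileum, looking for a confined spot and a dark vessel and node within a minute. She can then repeat the 10 µl duodenal injection with the nodes already in view and video running. The most proximal small-intestinal node is the expected target.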